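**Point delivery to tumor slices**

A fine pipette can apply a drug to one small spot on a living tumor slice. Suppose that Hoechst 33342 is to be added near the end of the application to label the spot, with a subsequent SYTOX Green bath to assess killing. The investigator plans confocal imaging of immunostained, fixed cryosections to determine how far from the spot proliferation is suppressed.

A confocal image of the finished slide cannot supply the spot's position. When fixed tumor cryosections take up buffer, Hoechst and SYTOX Green applied during life spread throughout the nuclei. The change is in the specimen, so better optical sectioning cannot recover either pattern.

Killing is therefore assessed first, by imaging SYTOX Green at the surface of the washed, unsectioned slice. Dry sections have not been established as a reliable alternative for this count.

After fixation and cryoprotection, cut serial sections through the spot. Leave them free of buffer and mounting medium, and use an air objective to record the Hoechst patch and the perimeter of each section. Use the patch's center as the delivery position, since dye also diffuses laterally while the tissue is alive.

Next, immunostain and collect the confocal images, including an overview of the whole section. Register this overview to the dry record by tissue shape, leaving the proliferation signal out of the decision. Registration is practical, but its accuracy should not be assumed to match confocal resolution. Report approximate distances, measured from the center recorded dry.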